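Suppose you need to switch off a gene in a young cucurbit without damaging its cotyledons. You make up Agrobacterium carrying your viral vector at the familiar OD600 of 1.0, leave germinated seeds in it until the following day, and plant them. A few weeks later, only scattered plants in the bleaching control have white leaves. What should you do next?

A quick verdict of poor delivery would send you towards more bacteria, vacuum or surfactant, when you may already have too many bacteria. During long seed exposures, silencing often peaks well below leaf infiltration densities, and overshooting can reduce success severalfold. So mix two parts of that suspension with three parts of buffer to reach 0.4, and simply soak for a day. We cannot promise that value for every cucurbit. Test 0.2 through 1.0 in steps of 0.2, with replicates, and choose by usable silenced plants per seed treated.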